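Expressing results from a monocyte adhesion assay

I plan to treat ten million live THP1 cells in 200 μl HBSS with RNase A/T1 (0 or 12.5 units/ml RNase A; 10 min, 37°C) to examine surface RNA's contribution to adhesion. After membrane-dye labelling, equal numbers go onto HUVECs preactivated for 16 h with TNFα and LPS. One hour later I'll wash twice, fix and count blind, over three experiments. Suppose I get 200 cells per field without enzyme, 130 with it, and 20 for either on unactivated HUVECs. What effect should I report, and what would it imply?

Let's ask what else our treatment does to these cells. Could RNase injure them? We would need roughly a third to stop adhering to explain this drop. But RNases A and T1 don't digest membranes, they enter intact cells poorly, and cytosolic inhibitor neutralizes stray RNase A. Ten minutes is unlikely to do that much damage, and a viability stain would confirm it.

What about handling? The dense HBSS suspension is brief, and both groups share it, along with the dye, washes and fixation. Equal cell numbers offset preparation losses. Any glycerol in the enzyme stock is diluted, though we should match it in the control.

Could enzyme carry over and act on the HUVECs? The usual washes during dye labelling should dilute it by orders of magnitude, leaving little to rival the direct treatment.

So we report a 35% reduction in adhesion to activated endothelium, from 200 to 130 cells per field, or 65% of control. Subtracting the unactivated baseline gives 180 versus 110, a 39% reduction in activation-dependent adhesion, which we should label separately. This implies that RNase-accessible RNA on the monocyte surface contributes to adhesion, although it doesn't identify the RNA or its binding partner.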